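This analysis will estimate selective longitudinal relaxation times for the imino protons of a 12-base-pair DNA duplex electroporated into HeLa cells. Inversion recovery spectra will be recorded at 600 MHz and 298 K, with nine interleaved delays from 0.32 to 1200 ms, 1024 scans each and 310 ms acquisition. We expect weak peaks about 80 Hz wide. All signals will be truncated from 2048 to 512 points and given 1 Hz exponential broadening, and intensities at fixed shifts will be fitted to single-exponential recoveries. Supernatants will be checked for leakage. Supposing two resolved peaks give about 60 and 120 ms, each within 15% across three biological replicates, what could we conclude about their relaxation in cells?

The obvious reading is that one imino proton recovers about twice as fast as the other inside cells. Even at the limits of the replicate spread, roughly 69 and 102 ms, the values remain separate, and the delays span both recoveries, reaching ten times the longer time constant.

Discarding three quarters of each signal could undo this if it removed real information or blurred the peaks together. However, 512 points still cover about 78 ms, while an 80 Hz line decays with a time constant of about 4 ms. The signal is gone within roughly 20 ms, so the discarded points contain only noise. The 1 Hz broadening adds about 1% to the linewidth, and identical processing at every delay preserves relative intensities. Interleaving spreads any gradual sample change across the delays.

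With supernatants free of leaked duplex, the straightforward reading holds. We will report in-cell selective relaxation times of about 60 and 120 ms at 298 K, a real twofold difference in the combined rate of water exchange and dipolar relaxation.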